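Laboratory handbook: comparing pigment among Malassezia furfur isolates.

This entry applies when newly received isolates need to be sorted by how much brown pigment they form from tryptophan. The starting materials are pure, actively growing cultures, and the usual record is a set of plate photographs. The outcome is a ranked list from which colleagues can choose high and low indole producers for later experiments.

1. Combine 36 g malt extract, 10 g ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre (peptone-free mDixon). Plain Tween 80 agar can conceal capable producers at screening doses, as carbon and inorganic sulfur matter besides nitrogen.
2. Incubate at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Score days 4 and 8 against the zero dose, which shows background colour.
3. Regrow pale isolates for ten days on glucose, salts and lipid agar with sulfate, because a strain's paleness may be specific to one medium.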